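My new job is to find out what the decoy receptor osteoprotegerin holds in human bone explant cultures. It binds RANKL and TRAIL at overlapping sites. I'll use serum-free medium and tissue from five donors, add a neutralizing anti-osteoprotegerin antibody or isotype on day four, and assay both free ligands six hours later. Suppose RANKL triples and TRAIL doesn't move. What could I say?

The design uses a single reagent to uncover two different bound populations. I only see the portion of each that it dislodges, and those portions need not match. A large population that stays put looks just like a small one.

Here the tempting conclusion is that osteoprotegerin holds RANKL and hardly any TRAIL. If the antibody leaves TRAIL attached, I would miss that pool entirely. This is only a suspicion, since the evidence comes from one antibody against another decoy, FLT-1, and has no known mechanism.

Still, neither neutralization nor a shared site guarantees release of both ligands. Flat TRAIL is inconclusive until I test complexes that have already formed. I'll load plate-bound osteoprotegerin with each ligand separately, starting at 2 ng/ml for two hours, then add antibody at the culture dose or isotype for six hours, keeping ligand constant. After washing, I'll compare retained ligand.

If RANKL comes off, its rise supports sequestration. If TRAIL comes off too, its pool may be small or quickly cleared once freed. If it stays on, I'll measure osteoprotegerin–TRAIL complexes directly.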